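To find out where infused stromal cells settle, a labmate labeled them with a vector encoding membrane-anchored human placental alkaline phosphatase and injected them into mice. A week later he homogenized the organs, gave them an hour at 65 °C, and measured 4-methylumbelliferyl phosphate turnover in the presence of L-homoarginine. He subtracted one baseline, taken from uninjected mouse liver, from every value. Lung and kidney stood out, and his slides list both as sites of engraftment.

The weak point is the shared liver baseline. Heat and L-homoarginine can quiet other organs while leaving considerable native phosphatase activity in mouse kidney. Subtracting liver leaves that activity in the result, where it gets counted as donor cells. His kidney value should be treated as probable background until he has done the following work.

1. He should give several matched mice vehicle alone and process every organ in parallel with recipient tissue. This matters most, because only kidney without labeled cells can supply the renal baseline. The background has been described in few animals, and its size and enzyme are not established, so there is no published correction to apply.

2. He should translate reaction slopes into enzyme amounts with placental phosphatase standards and normalize to protein. Each organ's net signal is the recipient mean minus its own vehicle mean, reported with a confidence interval.

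3. He should fix part of each organ and stain it both whole and in sections. Vehicle tissue and a tissue known to contain the reporter belong in the same run.

4. He should accept a renal reporter signal only if recipients exceed vehicle controls and staining or reporter mRNA agrees. If both groups read about equally high and nothing stains, he should label the activity as background and explain why kidney is left out of the distribution. A few cells could still be concealed by a high, variable baseline.

5. He should check silent organs for vector DNA by qPCR, since cells may be present without expressing their label. His conclusions will apply to the cell dose and route he used.

For now, the slide should say that renal engraftment is unresolved, because this reading neither demonstrates nor rules it out. Lung must be judged separately. If vehicle lungs read low, the kidney problem gives him no reason to discard that signal.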